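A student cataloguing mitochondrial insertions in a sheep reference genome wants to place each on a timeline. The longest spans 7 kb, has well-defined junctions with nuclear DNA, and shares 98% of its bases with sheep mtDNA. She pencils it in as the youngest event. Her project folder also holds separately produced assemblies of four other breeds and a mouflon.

Assembled sequences are consensuses built from reads, and mitochondrial reads far outnumber those from any one nuclear locus. They can apparently supplant an old insertion's bases while leaving its junctions intact. A rise from 90% to 98% identity makes it seem roughly fivefold younger. The student should therefore locate the insertion by its flanks in the other assemblies and measure each copy's identity to one mitogenome. Agreement, the usual outcome, permits dating. If her copy is several points higher, she must first rebuild it from flank-anchored long reads or amplicons.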